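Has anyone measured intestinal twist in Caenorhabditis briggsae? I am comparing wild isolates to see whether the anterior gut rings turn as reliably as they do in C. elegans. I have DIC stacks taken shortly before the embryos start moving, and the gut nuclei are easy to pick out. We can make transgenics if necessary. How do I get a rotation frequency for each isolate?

Counting dorsal/ventral nuclear pairs is the obvious start, but in C. elegans unrotated rings can show that arrangement too. Your isolates could look alike despite large differences.

Label gut membranes and surrounding membranes in different colours, then examine transverse sections. A ring has turned if both cell boundaries have moved the same way around from the dorsal and ventral midlines, placing one cell above the other. Follow the original right cell to distinguish forward from backward turns. These criteria come from C. elegans, so first establish timing and direction by filming your reference isolate.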